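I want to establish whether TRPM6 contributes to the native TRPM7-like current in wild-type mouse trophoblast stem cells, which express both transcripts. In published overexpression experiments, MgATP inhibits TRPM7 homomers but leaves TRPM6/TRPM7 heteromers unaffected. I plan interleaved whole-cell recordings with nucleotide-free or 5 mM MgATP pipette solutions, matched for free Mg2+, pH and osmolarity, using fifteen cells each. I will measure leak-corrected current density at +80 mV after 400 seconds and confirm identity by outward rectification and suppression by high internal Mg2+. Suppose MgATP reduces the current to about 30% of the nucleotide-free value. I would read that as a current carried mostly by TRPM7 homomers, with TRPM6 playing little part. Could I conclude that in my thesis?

I'll start with whether the reduction would be real. Matching free Mg2+, pH and osmolarity removes the obvious solution confounds, and interleaving handles drift. Fifteen cells per group should resolve a 70% drop, and 400 seconds should allow substantial dialysis. Rectification and Mg2+ suppression support a TRPM7-like current, although homomers and heteromers share both properties.

The subunit assignment therefore rests entirely on MgATP. If heteromers are untouched, losing 70% means that at least 70% of the nucleotide-free current comes from homomers. The arithmetic works, but only if native heteromers are as insensitive as overexpressed ones.

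Do I know that? Overexpression can change subunit ratios, phosphorylation and the supply of binding partners, all of which could affect nucleotide regulation. A native tetramer with one TRPM6 subunit need not behave like one with two or three. TRPM6 might merely shift the inhibition curve, so that 5 mM MgATP still suppresses most of the current. A largely heteromeric population could then give the same 30% as a largely homomeric one, and I have no TRPM6-free measurement in these cells to tell them apart.

Even on the overexpression model, the remainder is awkward. It could all be heteromeric, and since intact cells contain millimolar MgATP, it could be the part that matters physiologically. More wild-type recordings would sharpen the percentage without settling either point.

So I could write that the native current is strongly inhibited by MgATP, but not that TRPM6 plays little part. To answer that question, I'll repeat the same two-solution comparison in cells with verified TRPM6 knockout, alongside matched controls. Smaller currents or stronger MgATP inhibition after its loss would support a contribution, while little change in either would support my original reading.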